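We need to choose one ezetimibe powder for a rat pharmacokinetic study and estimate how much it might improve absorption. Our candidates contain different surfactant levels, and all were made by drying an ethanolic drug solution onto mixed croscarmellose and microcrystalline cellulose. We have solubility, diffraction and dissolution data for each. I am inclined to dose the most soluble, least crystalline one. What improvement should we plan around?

Revisit the candidate first, since those properties cannot guarantee rapid release. Load the solution onto croscarmellose by itself, dry it, and add cellulose afterwards. For ezetimibe, this can about double early dissolution when more surfactant makes no difference. Cellulose present during drying can hasten or hinder release, with mixed findings between labs, so check against a dry blend and the same composition made your way, using matching sieve fractions. Dose the fastest. Expect smaller gains in animals: perhaps half again in peak concentration, but only a tenth or so in total exposure.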